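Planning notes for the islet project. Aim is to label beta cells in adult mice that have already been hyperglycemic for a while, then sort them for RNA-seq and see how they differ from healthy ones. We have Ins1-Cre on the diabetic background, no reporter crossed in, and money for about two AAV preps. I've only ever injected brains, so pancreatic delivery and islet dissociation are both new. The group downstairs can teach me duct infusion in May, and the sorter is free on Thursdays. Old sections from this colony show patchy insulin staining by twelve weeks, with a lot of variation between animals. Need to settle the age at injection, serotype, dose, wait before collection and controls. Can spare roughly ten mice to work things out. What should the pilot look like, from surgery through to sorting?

I'll inject before hyperglycemia and collect after it. Patchy insulin suggests Ins1 may be fading by twelve weeks, so late injection could miss cells that silenced it long ago. Early recombination keeps them labeled. Cre can remain in cells that recently lost their marker, though I can't assume that for beta cells. If I need to inject later, I'll first costain Cre and insulin in diabetic and healthy Cre-positive mice at that age, to see whether insulin-negative cells still have Cre.

- I'll buy one prep of AAV8-CAG-FLEX-tdTomato, saving the second for the main study. An insulin promoter would bring the same bias back.
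- In May, I'll practice with dye on cadavers, then infuse about 100 µl slowly through the duct, clamped near the liver, with analgesia and monitoring for pancreatitis. I'll aim for six weeks old, confirming normal glucose first.
- Two healthy Cre-positive mice go first, at 1e11 and 5e11 vg, for histology at three weeks. The lowest dose giving good coverage and over 90% insulin-positive labeled cells goes into four diabetes-prone mice, three healthy Cre-positive littermates and one Cre-negative control for leak and gating.
- I'll check glucose weekly and collect on Thursdays after about four weeks of hyperglycemia, probably at twelve to fourteen weeks, alongside age-matched controls. One diabetic pancreas goes to histology.
- For the rest, I'll inflate with cold collagenase P at about 1 mg/ml, digest for 12 to 15 minutes at 37°C, handpick islets and dissociate in TrypLE for 5 to 10 minutes. This needs rehearsing too, since diabetic islets are fragile.
- I'll sort DAPI-negative, tdTomato-positive singlets through a 100 micron nozzle into lysis buffer, keeping mice separate and scatter gates wide enough for degranulated cells.

Success means a few thousand cells per mouse, RIN above 7 and an essentially blank Cre-negative control. Red cells with little insulin in diabetic mice are then probably the cells I'm after.

If proliferation dilutes the AAV too much, or glucose rises too early for surgery, I'll cross in Ai14, which costs breeding time but labels permanently. If surgery is the obstacle, intraperitoneal AAV8 at around 1e12 vg is the simpler fallback.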